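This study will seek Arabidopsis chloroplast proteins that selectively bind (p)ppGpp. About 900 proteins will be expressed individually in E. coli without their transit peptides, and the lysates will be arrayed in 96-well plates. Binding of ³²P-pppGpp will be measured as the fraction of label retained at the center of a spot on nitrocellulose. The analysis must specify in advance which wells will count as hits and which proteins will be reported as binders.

Design. Sufficient lysate will be reserved to screen every well twice with about 0.2 nM probe, once without competitor and once with 100 µM unlabeled GTP. This concentration is workable but is not an established optimum. Competition will cover the full library because a real target can fall just short without GTP and rank near the top with it. Restricting competition to initial hits would exclude such a protein.

Hit calling. Within each plate and condition, Z will equal the well's fraction bound minus the plate mean, divided by the plate standard deviation. Wells exceeding 2.5 in either condition will advance. Agreement will not be required, since that would discard hits unique to one pass.

Interpretation. Hits that persist or first appear with GTP will be considered candidate selective binders. Many others are expected to drop out and will be recorded as possibly binding GTP as well. Resistance to 100 µM GTP will not be taken as proof of selectivity at millimolar concentrations.

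Basis. The gain is known for one bacterial regulator, PurR, in E. coli lysates, and its extension to plant proteins is unsettled. The likely cause is displacement of probe from proteins that bind both nucleotides, which would reduce background and spread. Variation between runs remains an alternative.

Pilot. A known selective binder will be diluted in empty-vector lysate to give signals on both sides of the cutoff. The dilutions will be assayed alongside a typical library plate in three paired runs, with and without GTP, and scored against library wells alone. A GTPase will verify competition. If GTP raises borderline dilutions beyond the between-run scatter, both passes will proceed. Otherwise, the GTP pass may be omitted, provided near-cutoff wells are retested in both conditions, as other plates may behave differently.

Reporting. Candidates from either pass will be purified, and only those confirmed by binding curves will be reported as binders.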